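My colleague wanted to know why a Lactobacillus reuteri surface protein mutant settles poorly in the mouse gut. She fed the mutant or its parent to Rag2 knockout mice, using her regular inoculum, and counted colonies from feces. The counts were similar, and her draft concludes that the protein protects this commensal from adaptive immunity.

Most people would reuse the regular inoculum too, but in a permissive host it may let a poor colonizer catch up. She should test both strains in the knockouts at that dose and at least tenfold lower, checking that the parent still colonizes reliably. A reproducible gap would reveal a role independent of adaptive immunity. Evidence for such masking comes from another organism, so she must find her own doses. For now, her draft can say only that she detected no difference at the dose used.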